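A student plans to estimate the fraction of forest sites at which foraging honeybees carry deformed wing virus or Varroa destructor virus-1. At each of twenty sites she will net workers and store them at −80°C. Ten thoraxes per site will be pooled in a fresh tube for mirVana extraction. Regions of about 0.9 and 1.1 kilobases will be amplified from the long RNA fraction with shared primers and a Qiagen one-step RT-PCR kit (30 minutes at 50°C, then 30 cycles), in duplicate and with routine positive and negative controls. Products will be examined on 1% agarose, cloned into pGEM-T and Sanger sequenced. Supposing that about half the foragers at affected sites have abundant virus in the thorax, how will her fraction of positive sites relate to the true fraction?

A site can be missed if none of the sampled bees carries the virus. With half the foragers positive and roughly independent sampling, the chance of ten negative bees is 0.5 to the tenth power, or about one in a thousand. Even if all twenty sites were affected, the chance of missing any this way would be only about 2%. Netting several nestmates would reduce independence somewhat, but carriage would have to be strongly clustered by colony to produce many misses.

Detection could also fail through dilution or poor amplification. A typical pool contains five strongly positive thoraxes, however, and even one would be diluted only tenfold, equivalent to a little over three PCR cycles. Abundant virus should remain readily detectable in 30 cycles. Storage at −80°C preserves the RNA, the long fraction contains the viral genomes, and products near one kilobase are within the kit's range. Shared primers suit a question that counts either virus.

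Contamination could push the estimate upwards, since heavily infected bees, amplicons and plasmid clones are all rich sources of template. To add a false site, enough material would have to enter its pool to give a visible band in both reactions. Fresh tubes and a single round of 30 cycles make this unlikely with ordinary separation of extraction from product handling, and widespread carryover should appear in the negative controls. Sequencing confirms identity without proving origin, but nothing here suggests enough sporadic transfer to shift the estimate materially.

With controls behaving as expected, her positive fraction should closely match the true fraction among the twenty sites, and will most likely equal it. It measures sites where foragers carry either virus, and extending it to the wider forest brings the usual sampling uncertainty, roughly 20 percentage points either way if about half the sites are positive.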